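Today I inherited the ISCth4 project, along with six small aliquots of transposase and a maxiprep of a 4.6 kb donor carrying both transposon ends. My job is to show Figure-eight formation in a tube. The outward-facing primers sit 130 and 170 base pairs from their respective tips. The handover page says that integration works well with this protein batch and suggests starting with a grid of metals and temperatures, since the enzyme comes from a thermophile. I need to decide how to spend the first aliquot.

That maxiprep will be mostly supercoiled, so I could run the entire grid and see only blank lanes from healthy protein. ISCth4 favors supercoiled targets for integration, but its end joining is detectable on linear donor and can be invisible on supercoiled donor. I have to choose topology for each step separately.

The first aliquot therefore goes to a topology comparison. I will cut the donor at one backbone site, well clear of the ends and flanks, check the digest and clean it up. Only then will I add transposase, at about 0.3 micromolar. A digest done only after the incubation would come too late.

Beside that I want equal uncut donor, a linear one-ended donor and a tube without protein. After stopping the reactions, I will cut the uncut sample too, to keep amplification fair.

I expect a product of 130 + 170 plus a spacer of 6–8, or 306–308 base pairs, which I will clone and sequence. Endpoint PCR cannot give me a fold preference. Metals and temperature can wait.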